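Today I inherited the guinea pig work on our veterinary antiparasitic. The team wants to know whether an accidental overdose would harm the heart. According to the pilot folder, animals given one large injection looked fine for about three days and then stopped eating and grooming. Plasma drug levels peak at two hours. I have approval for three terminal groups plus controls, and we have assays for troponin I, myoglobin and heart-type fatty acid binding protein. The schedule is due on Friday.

My first thought is to bleed at two hours and when they stop eating. But what would two normal values tell me? The first could come before any cells leak. The second could come after the leakage has ended and the blood has cleared, with the heart still damaged. The markers might be highest on a day when I would score every animal as healthy.

So I will put two groups at 24 and 48 hours, and the third at 6–8 hours. I want both later times because laboratories get mixed results, with troponin sometimes subsiding after 36 hours and sometimes plainly high at 48. I will reread the individual score sheets first, and pull the 24-hour group forward if signs ever came close to it.

These hours derive from thin evidence on a protein agent in other species, so I need to test them here. I will request animals for 2, 6, 12, 24, 36, 48 and 72 hours, subject to humane endpoints. If that is approved, later experiments will use the earliest convincing rise and one later time that stays up. Blood from sick animals is only a supplement.

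Each group gets vehicle controls at the same hour, and all will be bled from the vena cava so that my needle never injures the heart. I must confirm that the assays recognize guinea pig proteins. I hope the three markers agree, but troponin carries the most weight, since the other two could come from skeletal muscle.

Could histology catch whatever I miss? I cannot assume so, because ordinary sections can look normal while markers are high, as can an early echocardiogram. Neither would cancel a troponin rise. I will order glutaraldehyde and save heart tissue for electron microscopy, including from any animal euthanized unwell. If everything is negative, my conclusion will name the three times and claim nothing beyond them.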